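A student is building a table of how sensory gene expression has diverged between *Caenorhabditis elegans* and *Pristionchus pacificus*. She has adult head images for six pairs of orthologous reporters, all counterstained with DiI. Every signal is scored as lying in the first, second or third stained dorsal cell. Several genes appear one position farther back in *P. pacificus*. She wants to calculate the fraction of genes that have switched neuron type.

Convert positions into identities before counting switches, using ADL's axon as the fixed point. It alone misses the amphid commissure, reaching the nerve ring laterally and branching dorsally and ventrally. The need for this follows from how the images arise.

1. DiI reveals only cells that take it up, so a score is a rank among stained cells.
2. Uptake can change between homologs. Adding a stained cell in front and removing one behind preserves the trio but changes every rank.
3. *C. elegans* shows ASK, ADL, ASI. *P. pacificus* most likely shows ADF, ASK, ADL, beginning with a cell bearing two cilia on a bulbous base.
4. Positions one and two in *C. elegans* therefore match positions two and three in *P. pacificus*. Conserved expression will appear to move backward.

Confirm the *P. pacificus* anchor with DiO, which fills only ADL within the row. Then divide the genes with differing neuron assignments by the genes resolved in both species. ADF and ASI comparisons need independent markers, since each is unstained in one species. Report the fraction as conditional on provisional homologies.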